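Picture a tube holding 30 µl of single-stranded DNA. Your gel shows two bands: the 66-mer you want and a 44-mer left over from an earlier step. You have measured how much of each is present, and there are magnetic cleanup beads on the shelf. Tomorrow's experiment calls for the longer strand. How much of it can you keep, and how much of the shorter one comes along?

You might guess that nearly 40% isopropanol would drive both onto the beads. However, shorter strands need considerably more. At 7.5% PEG and 38% isopropanol, most of your 66-mer binds, but only about an eighth of the 44-mer does. At 44%, over half of that contaminant follows.

So add 46 µl of beads, supplied in 20% PEG and 2.5 M NaCl, and 46.5 µl of pure isopropanol to reach 38%. Keep the bound fraction. Measure carefully, and confirm on a gel, because your beads may shift the cutoff.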